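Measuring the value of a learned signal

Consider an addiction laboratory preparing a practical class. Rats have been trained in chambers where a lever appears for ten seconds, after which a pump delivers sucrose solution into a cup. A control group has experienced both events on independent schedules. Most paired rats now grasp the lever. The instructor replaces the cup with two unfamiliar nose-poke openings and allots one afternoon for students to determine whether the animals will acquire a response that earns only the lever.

The number of sessions needed depends partly on what the cue predicted. When that is ethanol, an initial test can miss conditioned reinforcement, which may be visible only on certain later days and only in sign-trackers, the animals that engage the lever. About four daily tests are then appropriate. Evidence for this delay is limited to one laboratory. Investigation of new openings has not been shown to cause it, and brief habituation does not reliably prevent it.

Here the pump delivered sucrose. Food cues commonly reinforce a new response within one session, under procedures that describe no habituation, so the single afternoon is a sound plan.

Balance the active side across rats and disconnect the pump. Let each of the first three active pokes produce the lever for 2.5 seconds, then use a variable-ratio 2 schedule. Count responses for 30 minutes from the first active poke, ending at 60 minutes if there is none. Calculate:

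Effect = paired (active − inactive) − unpaired (active − inactive).

Test the group-by-opening interaction and interpret it as usual. Because outcomes vary among laboratories, students should plot both counts to verify the preference in their own apparatus.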